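How can an assay miss something that is plainly happening? In a bacterial biofilm test, stain from the bottom of a well is dissolved along with stain from the ring at the air surface. The bottom film can grow substantially while a heavy ring keeps the reading almost flat.

Something similar affects mice in two-choice tasks. They tend to switch after errors while paying attention, but repeat one side while disengaged, and analysing all trials together buries the switching. Each measurement lumps a population of interest with another that behaves differently.

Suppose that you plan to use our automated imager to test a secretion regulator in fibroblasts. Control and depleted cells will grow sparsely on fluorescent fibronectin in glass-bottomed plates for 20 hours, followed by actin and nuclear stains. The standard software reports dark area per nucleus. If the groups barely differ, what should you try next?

Our standard output is also a lumped figure, covering the whole field, and its largest contributor can drown out the rest. Matrix lost beneath cells would be the ring or the disengaged trials, while loss between cells might hold your effect. You could end up dismissing a real regulator. Fortunately, you need neither a second extraction nor a behavioural model, since the images preserve each spot's position.

With melanoma cells on gelatin, distant degradation can shift much more than underlying degradation, probably because vesicles carry protease away. That may not hold for your system, so ask us to reanalyse with an actin mask. We will report inside spots per degrading cell and outside spots per cell-free area, checking the threshold against manual counts. Supply an unseeded well and match cell densities. If the outside counts differ, book tracking every 10 minutes for 16 hours on the identical coating, to test whether one group simply travels farther.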